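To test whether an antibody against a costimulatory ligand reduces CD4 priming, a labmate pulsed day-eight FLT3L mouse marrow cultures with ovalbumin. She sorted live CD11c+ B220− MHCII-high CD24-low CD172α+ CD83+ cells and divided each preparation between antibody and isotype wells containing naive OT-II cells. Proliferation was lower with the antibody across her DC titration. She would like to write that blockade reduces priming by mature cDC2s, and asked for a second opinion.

She should go ahead with that conclusion, supported by the usual paired comparison across independent cultures. The figure should show the full titration, the controls without antigen, and viability in both arms.

The concern with this culture system arises when a sort stops at MHCII-high CD24-low CD172α+ cells, or goes on to select CD83-negative cells as immature DCs. Such preparations can be half precursors or more. These CD115+ CX3CR1+ cells load heavily with antigen yet stimulate naive T cells feebly, which inflates apparent uptake and dilutes priming per cell. Obtaining functional cDC2s then requires sorting cells that lack both markers.

Her sort, however, required CD83 expression. The precursors are CD83-negative, so they were left behind, and the cells she plated are the mature cDC2s she says they are. Both arms also received the same sorted preparation, so their starting composition was equal. There is no reason to repeat the experiment with a larger panel. She need only give the complete gating sequence in her methods and keep the word "mature" in her claim.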